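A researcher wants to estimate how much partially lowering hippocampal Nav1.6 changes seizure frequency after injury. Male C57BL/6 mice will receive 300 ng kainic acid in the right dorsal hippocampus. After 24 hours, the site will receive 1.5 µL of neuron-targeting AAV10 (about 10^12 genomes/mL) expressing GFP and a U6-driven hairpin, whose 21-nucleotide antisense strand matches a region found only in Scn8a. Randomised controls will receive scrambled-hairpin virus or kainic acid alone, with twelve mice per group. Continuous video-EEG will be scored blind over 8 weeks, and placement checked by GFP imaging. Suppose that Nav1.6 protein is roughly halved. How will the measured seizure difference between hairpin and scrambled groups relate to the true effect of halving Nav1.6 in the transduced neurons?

The scrambled group shares the kainate injury, injection, viral load, GFP and burden of hairpin expression, so these effects largely cancel. Randomisation and blind scoring protect against biased allocation and counting.

The relatedness of Nav1.1 and Nav1.2 raises the question of whether they would be silenced too, which would matter because Nav1.1 loss can promote seizures. However, efficient hairpin-directed cleavage requires near-complete pairing with the messenger RNA, and this guide targets a region unique to Scn8a. Similarity between the channel proteins does not supply that pairing. Short seed matches can weakly repress other transcripts, but nothing here suggests an effect on these channels approaching the twofold reduction in Nav1.6.

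The measured difference should therefore be a fair estimate of the true effect of halving Nav1.6 in the transduced neurons, with no expected distortion from the related channels. It will carry the ordinary sampling uncertainty of twelve mice per group, and is best reported as a seizure rate ratio with its confidence interval.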